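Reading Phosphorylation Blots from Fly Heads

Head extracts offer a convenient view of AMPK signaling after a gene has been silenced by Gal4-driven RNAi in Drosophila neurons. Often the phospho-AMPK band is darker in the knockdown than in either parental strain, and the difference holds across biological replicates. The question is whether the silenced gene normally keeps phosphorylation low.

Answering requires flies in which the same driver expresses a matched hairpin with no fly target. Such expression alone can elevate the signal around two- to threefold. Parental strains lack this effect, while a second gene-specific hairpin may share it, so neither excludes it.

Raise and blot the genotypes together, calculate the normalized ratio of knockdown to non-targeting control, and test it directly, reporting a confidence interval. Only an increase clearly beyond the driven control hairpins suggests specificity. Because the artifact is thinly documented, measure it locally against driver-only flies.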